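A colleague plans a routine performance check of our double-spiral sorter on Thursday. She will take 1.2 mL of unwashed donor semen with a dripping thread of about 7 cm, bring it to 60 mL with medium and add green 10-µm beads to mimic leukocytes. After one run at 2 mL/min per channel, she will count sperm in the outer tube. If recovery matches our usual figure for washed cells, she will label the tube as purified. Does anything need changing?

The tube would be labeled as purified while still holding most of the beads. A 7 cm thread is well past the 4 cm boundary for high viscosity, and in this sorter such semen shifts 10-µm beads outward even after 50-fold dilution. Sperm are unaffected, so her acceptance test would be met anyway.

The main change is to put the outer tube's contents back through the chip until they have made four passes, emptying the inner tube to waste after each. Her dilution and flow can stay. She should expect only 3 to 4 mL at the end and make sure that this is above the rig's dead volume.

She also needs to count green beads alongside sperm. Those counts will be discouraging for a pass or two before separation returns, possibly because gel-like material gets broken up and discarded, or because the fluid's viscoelasticity weakens. Either way, she will finish with most of her sperm and bead removal only a little below the four-pass result for thin semen. Thursday's check should go ahead with four passes and both counts.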